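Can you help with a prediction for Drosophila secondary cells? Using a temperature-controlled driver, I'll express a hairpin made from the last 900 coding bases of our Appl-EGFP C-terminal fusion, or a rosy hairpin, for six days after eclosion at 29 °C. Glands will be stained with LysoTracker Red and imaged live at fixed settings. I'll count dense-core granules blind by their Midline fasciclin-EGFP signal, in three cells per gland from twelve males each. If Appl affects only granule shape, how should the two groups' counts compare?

The comparison assumes that a granule is equally visible in both groups, so the hairpin's sequence matters. EGFP takes up about 720 coding bases. The last 900 bases of a C-terminal Appl-EGFP fusion therefore contain all of EGFP and at most about 180 bases of Appl. Roughly four-fifths of the hairpin targets the same tag that marks the granules, and the resulting small RNAs will degrade the Midline fasciclin-EGFP transcript.

The rosy control matches the driver, temperature and engagement of the RNAi machinery, but leaves the reporter intact, so this error does not cancel. Protein made before induction could preserve some signal, but it would have to persist through six days of granule production and secretion to rescue the count. Substantial dimming is much more likely, and at fixed settings dim granules will be missed. LysoTracker cannot substitute, since it marks acidic compartments and does not identify dense cores. Moreover, Midline fasciclin helps build the cores, so if the tag is at the endogenous locus, silencing it could also disturb real core formation, particularly without an untagged allele.

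Chance silencing of unrelated genes is also possible with a long hairpin. It would require an effective match to a gene controlling granule number, however, which is a small risk beside a roughly 720-base match to the reporter.

The Appl-EGFP hairpin group should thus show markedly fewer countable fluorescent granules than the rosy group, possibly almost none, even though Appl affects only shape. The hairpin should be remade from Appl sequence alone, with granule compartments also counted independently of EGFP, for example by differential interference contrast. An EGFP-only hairpin should reproduce the apparent loss, whereas an Appl-only hairpin should give counts similar to rosy, with altered granule shape.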